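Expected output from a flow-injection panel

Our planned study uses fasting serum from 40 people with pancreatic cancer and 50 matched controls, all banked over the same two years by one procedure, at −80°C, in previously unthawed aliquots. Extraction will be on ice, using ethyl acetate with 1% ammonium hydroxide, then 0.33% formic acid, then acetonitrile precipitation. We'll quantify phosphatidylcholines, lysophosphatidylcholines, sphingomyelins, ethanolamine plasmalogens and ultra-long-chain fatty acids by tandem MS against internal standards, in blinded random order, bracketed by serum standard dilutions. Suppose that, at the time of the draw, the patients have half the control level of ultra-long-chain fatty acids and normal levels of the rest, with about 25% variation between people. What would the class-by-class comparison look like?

I'll first set the effect against the scatter. With 25% variation and groups of 40 and 50, the standard error of the log ratio is roughly 0.25 × √(1/40 + 1/50), or 0.053. A halving is 0.69 on that scale, about thirteen standard errors. Adding 10–15% analytical variation still leaves eleven or twelve.

Could the extraction rewrite the profile? Base can hydrolyse phosphatidylcholines, and acid can cleave plasmalogens. Phosphatidylcholines are roughly 2 mM against 0.2 mM lysophosphatidylcholines, so 1% hydrolysis would raise the latter by about 10%. But dilute ammonia and formic acid on ice are mild, and both groups start with the same amounts of these lipids and get the same handling. Any small conversion should cancel in the ratio, as should storage changes.

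I also wonder about flow injection, where everything enters the source together. Abundant lipids could suppress the trace fatty acids, or an isobaric background could put a floor under their signal. The abundant lipids are equal between groups, however, and the scarce fatty acids are unlikely to saturate either the solvent or the source. Internal standards and serum dilutions address the response. A background making up 20% of the control signal would only move the ratio from 0.50 to 0.60. It would have to be several times the true signal to hide the effect, and nothing here suggests that with tandem MS selection.

I therefore expect ultra-long-chain fatty acids at about 0.5 times control, with a rough 95% interval of 0.45–0.56, a highly significant difference with modest overlap between individuals. Phosphatidylcholines, lysophosphatidylcholines, sphingomyelins and ethanolamine plasmalogens should each sit near 1.0, generally within about 10%. The comparison should show one selectively depleted class and four essentially unchanged ones.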